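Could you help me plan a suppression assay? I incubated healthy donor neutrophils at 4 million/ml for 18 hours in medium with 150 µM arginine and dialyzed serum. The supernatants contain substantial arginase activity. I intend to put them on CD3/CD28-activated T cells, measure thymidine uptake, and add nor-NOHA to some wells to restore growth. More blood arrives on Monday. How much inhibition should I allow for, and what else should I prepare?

Your 18-hour supernatants may well increase proliferation severalfold, even without inhibitor. A small stimulatory factor appears within minutes, whereas arginase needs roughly 48 to 72 hours of conditioning to dominate. High activity in an optimized assay does not mean arginine will run out soon enough.

On Monday, make conditioning time your main variable.

1. Harvest after 30 minutes and 24, 48 and 72 hours, at 0.25, 1.25 and 4 million cells/ml. The sparsest cultures may never suppress.
2. Condition each with and without 1 mM nor-NOHA from the beginning. Add inhibitor-only and arginine-free controls.
3. Measure arginine at collection and after T cell culture.
4. Activate for 48 hours, pulse for 16, and divide by that donor's activated medium control. Verify increases by dye dilution.
5. Take the inhibited cultures as the available stimulation and the difference between arms as arginase's effect. Confirm suppression with 500 to 1,000 µM arginine, expecting rescue above control.

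Evidence for the exact timing is limited. Also try complete serum, since the unidentified factor might replace a nutrient lost in dialysis.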